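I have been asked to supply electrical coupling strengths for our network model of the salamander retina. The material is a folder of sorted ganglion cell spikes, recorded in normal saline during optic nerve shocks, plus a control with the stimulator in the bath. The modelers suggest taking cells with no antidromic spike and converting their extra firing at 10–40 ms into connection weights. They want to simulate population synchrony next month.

Those weights could be badly inflated. Early firing can persist under gap-junction blockade, so it may partly reflect intrinsic excitability altered by nerve stimulation. Neither our cell selection nor the bath control excludes that.

I will request paired recordings with and without 100 µM meclofenamic acid and score early firing and later suppression separately. If suppression vanishes, the drug acted, and I will keep any surviving excitation out of the weights, although its cause remains uncertain. Meanwhile, I will mark the weights as undetermined. Coupling can still matter for natural synchrony.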